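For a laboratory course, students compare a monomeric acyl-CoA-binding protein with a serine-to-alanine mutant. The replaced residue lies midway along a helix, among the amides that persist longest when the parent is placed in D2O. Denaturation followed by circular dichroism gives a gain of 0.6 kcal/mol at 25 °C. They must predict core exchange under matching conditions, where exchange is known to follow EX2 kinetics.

Ellipticity reflects all helices, but the slowest amides reflect only the last structure to open.

**1. When can that distinction spoil a prediction?**

It matters when a mutation steadies a labile helix outside the core, shifting the titration while scarcely slowing core exchange.

**2. Does that apply to this mutant?**

No. The residue lies among the longest-lasting amides, so both measurements should register the same gain.

**3. What should the students predict?**

Core amides should slow by exp(ΔΔG/RT) = exp(0.6/0.593), or nearly threefold. They should follow the mutant about three times as long.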